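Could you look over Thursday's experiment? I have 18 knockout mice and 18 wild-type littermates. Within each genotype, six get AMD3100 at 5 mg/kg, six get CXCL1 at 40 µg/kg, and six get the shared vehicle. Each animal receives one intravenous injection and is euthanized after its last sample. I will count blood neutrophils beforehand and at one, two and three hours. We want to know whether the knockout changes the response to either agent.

Your design can go ahead as written. The concern with these reagents arises when one mouse receives both at once, which at your doses can be rapidly fatal even in wild types. Evidence for that is limited, and labs differ in what they see. Your animals each receive a single agent or vehicle, so the interaction cannot occur and there is no waiting period to add.

Randomize treatments within genotype, take the baseline sample, and count time from each mouse's injection. Keep bleeds small and monitor as your protocol requires. Divide each absolute neutrophil count by the same animal's baseline, then compare genotypes within each treatment. Show absolute counts as well, since a low knockout baseline would exaggerate its fold response. For dilutions, allow for roughly an eightfold rise in treated wild types, and check that on your first samples.

Only a future combination arm would need AMD3100 first and CXCL1 20 minutes later, with a small pilot to confirm tolerance. That schedule gives a roughly additive 10- to 14-fold rise.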